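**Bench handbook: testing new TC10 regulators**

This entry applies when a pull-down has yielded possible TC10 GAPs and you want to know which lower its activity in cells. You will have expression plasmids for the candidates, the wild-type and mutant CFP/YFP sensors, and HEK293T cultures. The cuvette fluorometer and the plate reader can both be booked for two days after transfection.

1. Read GAP candidates from below in their coated growth wells. Trypsinizing for the cuvette switches the nearly fully active sensor to baseline, masking GAP activity.
2. Run both mutant sensors and p50RhoGAP. Negatives count only if sensor alone starts near the active mutant and p50RhoGAP lowers it.
3. Do not substitute matched or chilled harvests. Matching cannot restore the lost signal, and chilling is unproven.
4. Trypsinize deliberately for GEFs, since increases need headroom.
5. Try both preparations with any other sensor or line, because the effect may not carry over.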